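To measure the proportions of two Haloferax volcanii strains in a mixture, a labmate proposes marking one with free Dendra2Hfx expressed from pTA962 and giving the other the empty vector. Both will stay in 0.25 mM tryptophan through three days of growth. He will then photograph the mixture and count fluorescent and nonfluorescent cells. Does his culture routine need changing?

The routine is sound. Persistent bright foci are an issue when continuously induced pTA962 expresses tagged FtsZ1, and a clean baseline for that protein calls for uninduced pUE001 and regrowth. Here the fluorescent protein has no fusion partner. Experience with free Dendra2Hfx is that it fills cells without forming foci, so steady induction suits his purpose.

He should set the fluorescence threshold using each strain alone, count all cells in phase contrast, and report the fraction above threshold. He can grow the cultures exactly as proposed.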